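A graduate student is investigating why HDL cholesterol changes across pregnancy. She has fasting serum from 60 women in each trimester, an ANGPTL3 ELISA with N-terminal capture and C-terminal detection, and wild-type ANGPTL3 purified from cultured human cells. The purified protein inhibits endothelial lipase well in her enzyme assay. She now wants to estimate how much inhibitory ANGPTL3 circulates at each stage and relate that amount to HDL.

Most people would first run the ELISA and treat all full-length protein as inhibitor.

**Question 1. Why would that mislead her?**

Inhibition depends on trimerisation. Her purified protein is mostly trimeric, but serum ANGPTL3 appears to be mainly full-length monomer, which offers both epitopes and no inhibitory activity. She should expect to overestimate trimers by more than a factor of two. Moving both antibodies to different N-terminal sites would not help, since monomers carry those too.

**Question 2. What should she build, and how should she test it?**

She should divide one N-terminal monoclonal into a biotinylated capture reagent and a labelled detector. A lone chain can bind just one of them, whereas a trimer can bind both. After checking her standard's trimer content by blue native PAGE, she calibrates with it and converts ng/mL to nM by dividing by 190.

Next she fractionates pooled serum on Superdex 200 and measures trimer, total and ANGPTL3/8. Trimer should emerge first, closely followed by ANGPTL3/8, with a large overlapping monomer peak visible in the total assay. She repeats the run with a wild-type spike, which should enlarge the trimer peak, and separately with trimerisation-defective L124A, which should enlarge the second total peak and scarcely alter trimer signal.

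She confirms monomer by immunoprecipitation and blue native PAGE, as it elutes earlier than its size predicts. Finally, she tests purified ANGPTL3/8 for bridging through its two ANGPTL3 chains, and corrects for this or switches clones.

**Question 3. What can she conclude?**

She can relate HDL to trimer concentration, accompanied by total, ANGPTL3/8 and the trimer-to-total ratio in the same units. She cannot infer percentage inhibition or exclude larger oligomers. Monomer inactivity rests on mutants in vitro, and data on its abundance are sparse, so she should determine the ratio in every trimester.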